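Skimming, I'd have credited mutant B cells with their whole lead over normal cells in the same mouse. But a strong competitor can slow its neighbours' division, so much of the gap may come from a sinking baseline.

My chromatography reading has a related catch. A standard that emerges early, in mostly carbon dioxide, can give erratic signals, probably because the detector's spray pulses. Everything divided by it inherits the scatter. Both comparisons charge the sample with the reference's behaviour.

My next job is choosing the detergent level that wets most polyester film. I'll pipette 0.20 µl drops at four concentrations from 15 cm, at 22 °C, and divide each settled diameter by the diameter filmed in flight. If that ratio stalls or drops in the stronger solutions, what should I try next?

My reference is the falling drop. If detergent enlarges it, I'll underrate strong solutions. As with the B cells, that would be a bias, which repeats won't average away as they would detector noise.

Pipetted surfactant drops used on leaves can carry air bubbles, seemingly more often at high concentration, so the ratio can fall while coverage grows. For my detergent this is only a suspicion. I'll search the frames for bubbles and plot imaged diameter against concentration, expecting 0.726 mm from (6V/π)^(1/3) if the drops are all liquid. Then I'll rank these equal volumes by settled area, photographed from above, and use only the calculated diameter for normalising.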